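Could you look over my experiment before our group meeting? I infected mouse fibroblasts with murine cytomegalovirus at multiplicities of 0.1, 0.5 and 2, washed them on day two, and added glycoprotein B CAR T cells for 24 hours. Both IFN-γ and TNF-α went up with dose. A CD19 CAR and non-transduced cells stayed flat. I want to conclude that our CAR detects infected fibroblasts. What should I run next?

Your antigen, glycoprotein B, is also on virions released after that wash. They can activate the CAR directly, so the dose trend leaves fibroblast recognition unproven.

Set up fibroblast-free wells with 50,000 T cells and purified virions at zero and 0.5–8 infectious units per cell. Use all three T cell groups, include anti-CD3/CD28 positive controls, and read cytokines at 24 hours. A virion response unique to your CAR means particles could be contributing. Whatever you find, support your conclusion by staining unpermeabilised fibroblasts for glycoprotein B and demonstrating lysis beyond control T cells.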